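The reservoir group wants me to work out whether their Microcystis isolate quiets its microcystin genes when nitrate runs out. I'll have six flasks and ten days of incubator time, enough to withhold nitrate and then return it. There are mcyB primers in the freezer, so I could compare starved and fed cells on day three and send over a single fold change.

A quick mcyB number could have me writing "the pathway doesn't respond" while other genes move and microcystin per cell sinks. In one cultured strain, nitrogen starvation lowers the product, yet RNA-seq shows some synthesis genes down, others not detectably altered, and several tailoring and transport genes up. I have nothing showing that mcyB represents the cluster in this isolate. A flat result would be a statement about mcyB and no more.

So I need the entire cluster, gene by gene. I'll use stranded RNA-seq to keep antisense reads out of the mRNA totals. Three flasks get starved and three stay fed. Every morning at ten I'll take RNA, cell counts, microcystin and a pigment reading for stress. I mustn't stop when the nitrate goes back, since some genes still read low after the product has recovered.

That's a lot of tubes, and whether fewer would serve equally well is untested. I'll budget for the full series and send the group one curve per gene, each next to the product curve.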